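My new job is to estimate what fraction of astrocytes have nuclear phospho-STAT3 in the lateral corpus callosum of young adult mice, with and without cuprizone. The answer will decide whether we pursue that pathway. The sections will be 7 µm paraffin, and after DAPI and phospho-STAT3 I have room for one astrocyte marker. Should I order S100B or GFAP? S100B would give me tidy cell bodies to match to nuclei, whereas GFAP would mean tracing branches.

My fraction will describe only the cells that my marker finds, so coverage comes before tidy outlines. In sections like these, S100B can miss a third or more of lateral GFAP-positive cells, with or without cuprizone, although it labels nearly all at the midline. I don't know whether the missed cells have the same phospho-STAT3 status, so I can't assume that the omission cancels out. GFAP detects them, though its own coverage is unestablished. I'll order GFAP, confirm each nucleus in z-stacks, and report the fraction among GFAP-positive cells.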